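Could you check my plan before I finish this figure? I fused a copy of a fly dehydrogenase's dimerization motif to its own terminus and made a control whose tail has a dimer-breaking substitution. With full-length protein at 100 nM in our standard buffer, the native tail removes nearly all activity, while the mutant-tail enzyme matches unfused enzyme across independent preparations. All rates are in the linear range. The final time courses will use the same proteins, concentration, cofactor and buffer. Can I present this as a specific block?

Yes, and you can keep your control. The concern with this design is that a tethered point mutant sometimes goes on inhibiting. It sits at high local concentration beside an intact interface, so weak residual affinity can be enough to cap the enzyme. A scrambled tail is the safer choice when the control is untested or inhibits.

Your mutant tail already leaves activity intact under exactly the conditions of the final experiment. It is therefore inert where you need it to be, and it shows that the enzyme tolerates the fusion.

Run the three proteins side by side in replicate, include a blank without enzyme, and plot initial rates with their uncertainty. Describe the result as sequence-dependent inhibition that implicates the interface. Activity alone does not establish which binding partner is excluded.

Recheck the control if you later change the protein form or buffer, or add an activator, because a form that pairs more strongly may also hold the mutant tail more tightly. This figure needs no further cloning.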